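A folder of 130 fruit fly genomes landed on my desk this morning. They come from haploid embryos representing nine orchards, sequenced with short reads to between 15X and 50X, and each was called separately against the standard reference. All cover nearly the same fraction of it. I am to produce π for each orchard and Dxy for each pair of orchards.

These sequences were built by matching reads to a reference. Where a fly differs, fewer reads map, and with little depth the caller tends to give the reference base or nothing. Similar completeness therefore does not reassure me.

My first instinct is to keep sites called in all 130. But that gives every variable site 130 chances to fail. I could end up with a flatter depth trend and most of the variation gone.

Instead, after masking doubtful calls per genome, I will plot depth against distance to the reference and to a fixed panel about equally related to all orchards. Where the curves level off is my minimum depth, since I cannot assume anyone else's cutoff transfers. For flies above it, I will divide pairwise differences by all jointly called sites, then average within and between orchards by arm.

Any orchard lacking two deep genomes gets diversity relative to depth-matched flies from one well-sampled orchard. Finally, I will check the leftover slope and rerun without inversions and admixed tracts.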